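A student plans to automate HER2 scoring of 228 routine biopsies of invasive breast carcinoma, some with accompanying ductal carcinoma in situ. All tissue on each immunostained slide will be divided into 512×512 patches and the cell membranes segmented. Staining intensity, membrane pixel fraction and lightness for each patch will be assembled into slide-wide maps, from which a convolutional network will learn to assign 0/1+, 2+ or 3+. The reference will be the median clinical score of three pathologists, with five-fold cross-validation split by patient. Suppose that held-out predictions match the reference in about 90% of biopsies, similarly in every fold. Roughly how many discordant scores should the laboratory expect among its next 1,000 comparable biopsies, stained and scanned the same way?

Each prediction was made for a patient whom the network had not seen in training, so the 90% agreement estimates performance on new biopsies from the same source. Similar results across folds suggest that no single favourable split is responsible.

One might wonder about the unmasked ductal carcinoma in situ. Pathologists score only invasive tumor, whereas the maps include all tissue, and an in situ component can stain more strongly than the invasive cancer beside it. This could cause some wrong scores. To change the forecast, however, such cases would have to be more common in future biopsies than in the validation set. Here the validation biopsies were routine, included in situ disease, and were processed without masking against a reference based on invasive tumor. Any resulting errors are therefore already within the observed 10%, and the next biopsies are comparable. The two components also usually share their HER2 status, which limits how often the problem arises.

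The remaining uncertainty comes mainly from sample size. About 23 discordant results among 228 give a standard error of roughly two percentage points, so the underlying discordance rate plausibly lies between about 6% and 14%.

The laboratory should expect **about 100 discordant scores per 1,000 biopsies**, with a rough range of 60 to 140, relative to the median score of the three pathologists.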